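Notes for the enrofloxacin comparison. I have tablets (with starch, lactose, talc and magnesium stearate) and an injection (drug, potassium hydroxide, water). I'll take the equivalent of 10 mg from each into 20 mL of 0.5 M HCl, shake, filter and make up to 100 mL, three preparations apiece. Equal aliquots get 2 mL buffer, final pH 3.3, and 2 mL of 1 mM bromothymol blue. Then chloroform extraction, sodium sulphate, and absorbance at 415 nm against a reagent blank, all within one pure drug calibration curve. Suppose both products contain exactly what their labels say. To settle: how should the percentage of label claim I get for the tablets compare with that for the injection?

Follow an enrofloxacin molecule from each product. In the injection it starts dissolved as the carboxylate, and on meeting the acid it becomes a cation almost instantly. The accompanying potassium hydroxide could shift the eventual pH, but it amounts to roughly a few hundredths of a millimole against 10 mmol of HCl, far too little to matter when both samples finish at pH 3.3.

The tablet molecule spends its first minutes waiting for the powder to wet and dissolve. This is its main chance of being left behind, either undissolved or stuck to talc or starch on the filter. However, it only needs to reach 0.5 mg/mL in acid that favours dissolution. A 5% loss would require the small amount of insoluble excipient to retain 0.5 mg of drug while a huge excess of protons competes for the binding sites. That is unlikely with ordinary shaking and rinsing.

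It also meets magnesium released from the stearate, and fluoroquinolones do chelate magnesium. But that needs the carboxylate, and with a pKa near 6 this group stays almost entirely protonated through filtration, standing and buffering. The stearate becomes stearic acid and mostly stays on the filter, while lactose passes through but forms no extractable ion pair. The drug itself is stable during ordinary waits in acid at room temperature.

By the time bromothymol blue arrives, the two molecules are in the same state and practically the same surroundings. Each pairs with the dye through its protonated piperazine, enters the chloroform to the same extent and passes over the same drying agent.

You should therefore get essentially the same result for both, close to 100% of label claim. A gap of roughly one or two percentage points in either direction would be ordinary preparation scatter, and I would expect no systematic difference between tablets and injection.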